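When does a good control prove nothing? I've been reading about a peptide released by leaky E. coli. Chromatography of acidified reactor liquid can miss nearly all of it, probably because it is wrapped in membrane vesicles. Free peptide spiked into that liquid reads perfectly well, having no wrapping to escape.

Something similar affects the purification of bacterial envelope complexes. Lysozyme added to intact cells probably leaves poorly exposed wall undigested, with contaminants clinging to it, whereas digesting after lysis gives a cleaner product. Both treatments seem to work only on what is exposed.

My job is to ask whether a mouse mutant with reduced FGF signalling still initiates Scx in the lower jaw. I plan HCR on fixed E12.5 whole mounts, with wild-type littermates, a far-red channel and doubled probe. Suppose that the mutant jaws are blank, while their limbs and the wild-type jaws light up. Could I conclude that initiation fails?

I too would be inferring absence from an unopened sample, where faint and buried can pass for missing. My probe is the lysozyme, and the limb is the spike. Whole mounts overlook weak Scx in the jaw, probably because probe enters poorly, though fixation may contribute. The wild type only shows that normal amounts are visible. I could mistake reduced expression for none.

Whether facial Scx has begun must be judged on fresh-frozen sections, since neither doubled probe nor limb signal vouches for a negative jaw. I'll freeze both genotypes unfixed, cut the entire jaw at 12–20 µm, and fix on the slide in cold 4% paraformaldehyde for 15 minutes. I'll claim no detectable initiation only if several mutants match adjacent no-probe sections.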